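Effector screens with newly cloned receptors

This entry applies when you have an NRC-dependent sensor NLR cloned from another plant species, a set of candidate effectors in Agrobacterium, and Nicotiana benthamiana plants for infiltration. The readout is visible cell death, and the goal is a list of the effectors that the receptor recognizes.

The sensor and its helpers come from different species here. Such pairings can kill leaves without an effector, even with a weaker promoter. Evidence on how often is scant, so pilot every sensor.

1. Express the sensor alone in wild type and nrc2/3/4. Death confined to wild type implicates resident NRCs. A sensor that is quiet and functional in wild type needs no replacement.
2. If resident NRCs are implicated, switch to the knockout, because adding helpers cannot remove them.
3. Test 35S-driven donor NRCs with and without the sensor, NRC2 first for NRC2-dependent sensors. Keep a quiet one, since donor origin alone guarantees nothing.
4. Verify that helper with a known compatible pair, because silence could mean inactivity.
5. Co-infiltrate sensor, helper and one effector, since the knockout needs a helper in every spot. Start at OD600 0.2 and score after three days.
6. Run no-effector and known-pair controls, and retest hits with an unrelated sensor, to expose background death, assay failure and nonspecific killing.
7. Infect stable transformants, because recognition does not prove resistance.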